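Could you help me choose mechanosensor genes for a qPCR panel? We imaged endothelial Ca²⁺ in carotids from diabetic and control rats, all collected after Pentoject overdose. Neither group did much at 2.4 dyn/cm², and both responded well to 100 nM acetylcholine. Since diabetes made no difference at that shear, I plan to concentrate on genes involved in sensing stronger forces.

Concluding that diabetes has no effect could mistake two silenced groups for two normal ones. Pentoject can virtually abolish flow responses despite washing, while sparing responses to applied acetylcholine.

Postpone the panel. Verify perfusion, then compare a few controls killed with Pentoject against a few killed by approved CO₂ exposure, expecting nearly all cells to respond to flow after CO₂. This check matters because the evidence is from one laboratory. If it holds, repeat both groups using CO₂ before selecting genes. Validate any replacement barbiturate against the flow response too.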